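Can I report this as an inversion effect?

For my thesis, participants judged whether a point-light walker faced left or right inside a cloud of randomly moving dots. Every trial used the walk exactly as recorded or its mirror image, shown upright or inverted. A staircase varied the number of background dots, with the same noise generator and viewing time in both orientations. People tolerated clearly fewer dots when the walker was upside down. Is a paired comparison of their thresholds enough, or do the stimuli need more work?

**Best answer:** A paired comparison is appropriate, and nothing you describe calls for new stimuli.

There is a stimulus problem worth remembering in a neighboring task, where people tell an intact figure from a temporally scrambled one. If the scrambled version is made by offsetting complete limbs, it may look human enough that inversion affects both options similarly, hiding the cost. Those experiments need the joints within a limb desynchronized. Your walker keeps its recorded timing on every trial, and difficulty comes from the background dots. With no scrambled alternative, that problem cannot enter your measurement.

Fit accuracy against the number of noise dots for each participant and orientation, using the same criterion, such as 75 percent correct. Compare the paired thresholds, taking logarithms if you want a proportional effect, and give a confidence interval. Make clear that a higher threshold means better performance here, because it counts the noise a person can tolerate. If the interval excludes no difference, you can report that inversion impaired judgments of facing direction in noise.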